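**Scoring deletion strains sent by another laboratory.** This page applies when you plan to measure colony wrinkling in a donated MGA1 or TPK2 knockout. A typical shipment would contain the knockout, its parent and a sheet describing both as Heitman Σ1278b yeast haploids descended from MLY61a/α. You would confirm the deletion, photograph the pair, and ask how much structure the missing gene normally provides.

1. Sequence RIM15 across position 1216 in both strains before interpreting photographs. Half the spores of MLY61a/α should inherit a premature stop there, whatever their mating type. In this lineage, RIM15 loss amplifies the otherwise marginal smoothing from either deletion while hardly changing the parent, so a matched control cannot expose it.

2. Confirm that ploidy and mating type match, since MATα colonies of this lineage are less wrinkled than MATa colonies.

3. If both reads show G, use the parental comparison, because the stop is absent.

4. If either shows T, assemble parent and knockout with and without intact RIM15 in a single mating type. This separates the deletion's effect from the double mutant's. You can build the set in MLY41a, which has intact RIM15.

5. Plate the set together on yeast extract and peptone agar with 0.5% glucose and score on day six, so that medium and age are equal.

6. Keep the original result if the defect is unchanged. If intact RIM15 lessens it, record an interaction and quote the lesser defect for the single gene.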